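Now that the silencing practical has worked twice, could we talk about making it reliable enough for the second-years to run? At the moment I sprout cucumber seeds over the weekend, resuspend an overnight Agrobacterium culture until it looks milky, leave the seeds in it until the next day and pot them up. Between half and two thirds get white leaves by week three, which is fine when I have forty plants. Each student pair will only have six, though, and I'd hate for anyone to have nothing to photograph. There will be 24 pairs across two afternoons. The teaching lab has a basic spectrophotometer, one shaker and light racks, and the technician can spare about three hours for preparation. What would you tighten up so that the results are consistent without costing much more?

Replace "milky" with a measured OD600 of about 0.4, and share plants. Milky can easily mean 1.0 or more, and in a day-long soak that can silence far fewer plants. Even at 50% success, only one pair in 64 gets nothing, though that is about a 30% risk somewhere in your class.

1. Your cucumber's best density may differ, so try OD 0.2, 0.4, 0.6 and your usual mix beforehand, then adopt the best. Dilute samples tenfold to read dense suspensions.
2. Start from a fresh streak, and make one batch each afternoon with 200 µM acetosyringone.
3. Sprout about 220 seeds from one lot, staggered by day, and choose 144 with similar short radicles.
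4. Fix the soak at 24 hours, keep the liquid shallow and grow at 22 to 25 °C.
5. Inoculate twenty extra plants a week early as photographic backups.

Have students sort, soak and pot, leaving the technician's three hours for cultures, buffer and sprouting.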